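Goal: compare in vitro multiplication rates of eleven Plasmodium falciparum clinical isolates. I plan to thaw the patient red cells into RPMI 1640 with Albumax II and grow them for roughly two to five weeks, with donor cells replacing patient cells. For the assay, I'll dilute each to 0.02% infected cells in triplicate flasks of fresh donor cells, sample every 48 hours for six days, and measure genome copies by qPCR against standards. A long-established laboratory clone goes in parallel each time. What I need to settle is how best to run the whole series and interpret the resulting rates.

The isolates will have spent different times in culture, roughly 7 to 17 cycles, so could adaptation decide the ranking? A new mutant starting at one in 100,000 with a 30% advantage per cycle would still be only around 0.1% after 17 cycles. Takeover is therefore unlikely. Expression and the proportions of clones in mixed infections can shift sooner, so these are rates for early cultured isolates. The lead-in is worth keeping because it removes patient cells, residual drug and thawing stress.

I'll assay each isolate once it is growing steadily in donor cells, record its culture age, and keep the Albumax lot, gas, haematocrit and feeding constant. The triplicates will use the same three donors where possible.

For each flask, I'll regress log10 genome copies on time in days, using the exponential portion. The multiplication rate per 48 hours is 10 raised to twice the slope. I'll report each isolate with its confidence interval, alongside the laboratory clone as a check between runs. Differences exceeding replicate and run variation indicate different multiplication rates under these conditions.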